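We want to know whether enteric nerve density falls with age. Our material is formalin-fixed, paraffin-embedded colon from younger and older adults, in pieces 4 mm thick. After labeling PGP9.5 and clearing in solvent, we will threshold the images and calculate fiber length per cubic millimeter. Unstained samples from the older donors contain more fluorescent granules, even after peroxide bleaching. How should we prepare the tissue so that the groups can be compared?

Apply copper after bleaching and before any antibody, in both groups. Give three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, followed by two one-hour PBS washes and one overnight.

To see why, write a voxel's brightness as S + B, where S is label and B is autofluorescence. Without treatment, B can cross the threshold and inflate density in older donors.

Copper leaves a fraction b of that background. Applied after staining, as on thin sections, it also leaves only a fraction s of the label, giving sS + bB. Contrast changes by s/b, which need not exceed one. Fine fibers can drop below detection, distorting the age comparison.

Applied beforehand, copper meets no bound fluorophores, its probable target in the label. Because pigment suppression lasts for weeks, the final image approaches S + bB.

The size of s is uncertain, and labs report mixed outcomes. Before comparing ages, measure S and B at the surface and center of matched pretreated and untreated pieces, using no-primary controls and fixed settings. Only B should fall.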